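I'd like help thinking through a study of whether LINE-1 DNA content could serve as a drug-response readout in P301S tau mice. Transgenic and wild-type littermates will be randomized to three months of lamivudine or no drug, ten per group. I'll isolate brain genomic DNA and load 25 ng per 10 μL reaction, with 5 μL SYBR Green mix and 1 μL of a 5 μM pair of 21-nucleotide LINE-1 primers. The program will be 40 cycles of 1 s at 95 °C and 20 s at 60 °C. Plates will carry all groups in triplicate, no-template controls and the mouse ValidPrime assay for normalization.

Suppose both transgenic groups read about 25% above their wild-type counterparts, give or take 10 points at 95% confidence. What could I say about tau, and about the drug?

The obvious reading is that P301S brains contain roughly 25% more of this LINE-1 sequence per genome, and that lamivudine has not detectably narrowed the gap.

SYBR Green also reports primer dimers and off-target products, but these would have to rival an exceptionally abundant target. Your 25 ng contains roughly 8,000 haploid genomes, each probably carrying thousands of amplifiable copies. LINE-1 should therefore cross threshold long before dimers or rare off-target products contribute. Even a no-template signal just ten cycles later would represent only about 0.1% as much starting material.

So the reading holds. Mutant tau expression is associated with higher LINE-1 DNA content, though qPCR does not establish new insertions. The genotype gap changes by about zero with treatment, give or take roughly 14 points if the estimates are independent. That argues against complete normalization while allowing a partial effect, and it gives no support for using LINE-1 DNA content as a response readout with this regimen.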